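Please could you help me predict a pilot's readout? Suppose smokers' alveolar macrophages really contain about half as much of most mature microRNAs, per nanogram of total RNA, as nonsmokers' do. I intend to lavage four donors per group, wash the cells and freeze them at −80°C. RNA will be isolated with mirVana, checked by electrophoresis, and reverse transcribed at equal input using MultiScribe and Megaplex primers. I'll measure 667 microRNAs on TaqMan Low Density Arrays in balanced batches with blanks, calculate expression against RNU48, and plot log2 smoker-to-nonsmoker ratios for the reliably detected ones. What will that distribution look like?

Your readout depends mainly on whether the workflow preserves a shift shared by most microRNAs. mirVana total RNA isolation retains small RNAs, and equal input means that the smokers' reactions start with half as many copies of a typical microRNA. That delays its Ct by about one cycle. Differences in priming efficiency between assays largely cancel because you compare each assay with itself across groups.

Normalisation is the step that could hide this. Scaling to the mean microRNA signal would erase the shift, but RNU48 is a small nucleolar RNA made independently of Drosha and Dicer, so it need not follow mature microRNAs down. It would have to halve per nanogram of total RNA to cancel your effect. Since total RNA is mostly ribosomal and RNU48 serves ribosome production, a change that large is unlikely. A 20% difference would move the centre by only about 0.3 log2 units, and your raw RNU48 Cts at equal input will show whether anything like that has happened.

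The detection limit could also trim the result, because scarce microRNAs may drop out in smokers and take some of the most negative ratios with them. A one-cycle delay only matters for assays already near that limit, however, so it should have little effect on the bulk of your reliably detected set.

You should see a broad, roughly single-peaked distribution centred near −1, with most microRNAs below zero and a minority of unchanged or induced species around or above it. It will probably contain a few hundred of the 667 targets, with the weakest scattering most. With four donors per group, donor variation and error in RNU48 could slide the whole peak by a few tenths of a log2 unit, but the overall reduction of about twofold should be visible.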